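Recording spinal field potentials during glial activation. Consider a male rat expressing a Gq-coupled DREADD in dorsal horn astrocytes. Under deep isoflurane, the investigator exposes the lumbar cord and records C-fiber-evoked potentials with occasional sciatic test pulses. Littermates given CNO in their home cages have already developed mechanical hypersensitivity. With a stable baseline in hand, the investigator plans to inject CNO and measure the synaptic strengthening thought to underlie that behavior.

CNO alone will probably depress these potentials for hours. The littermates were walking and touching their surroundings as activation began, and the resulting Aβ input appears to set the direction of plasticity. An anesthetized preparation lacks that input, so the investigator must supply it.

First, find a sciatic stimulus intensity that recruits only Aβ fibers in the preparation. Next, pair CNO with five minutes of stimulation at 50 Hz, using 0.1 ms pulses. Follow the C-fiber response for about three hours, expressing it as a percentage of baseline. In separate animals, run CNO alone, stimulation alone, and the pairing with a control vector. Expect potentiation from the pairing in DREADD rats, and confirm that stimulation alone does nothing.

Depression after CNO alone shows that anesthesia has not simply silenced the astrocytes. Nor does it predict analgesia: rats dosed under anesthesia and then woken should have thresholds near baseline. These expectations apply to acute activation in males. The depression may be absent in females, which need their own CNO-only comparison.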